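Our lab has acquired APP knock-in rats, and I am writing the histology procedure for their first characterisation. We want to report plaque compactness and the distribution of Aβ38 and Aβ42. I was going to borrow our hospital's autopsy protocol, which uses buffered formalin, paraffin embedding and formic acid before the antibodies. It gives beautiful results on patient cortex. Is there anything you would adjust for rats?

Test the fixative first. Human plaques tolerate that treatment, but in knock-in mice, paraformaldehyde plus formic acid can blur plaques and smear or erase Aβ38 staining. Buffered formalin probably behaves similarly. Whether rats are affected needs a pilot.

Perfuse a few with PBS. Give one hemisphere formalin and the other a day in Davidson's fluid (37% formaldehyde, 95% ethanol, glacial acetic acid, water, 2:3:1:3). Match retrieval, Aβ38/Aβ42 labelling and imaging. If Davidson's yields firmer edges or restores Aβ38, adopt it, and do not describe the formalin appearance as a trait of your rats.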